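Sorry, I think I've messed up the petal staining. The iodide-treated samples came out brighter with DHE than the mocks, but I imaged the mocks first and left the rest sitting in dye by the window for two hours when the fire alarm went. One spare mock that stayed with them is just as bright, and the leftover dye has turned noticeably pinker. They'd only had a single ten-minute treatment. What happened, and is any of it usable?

The DHE almost certainly oxidised in the daylight, and the petals also had two extra hours to load. The pinker dye and equally bright spare mock both point to that rather than iodide. A fire alarm is hardly your fault.

The treated versus mock comparison can't be rescued, and one spare mock isn't enough to correct it. The early mocks are still useful for choosing imaging settings.

Repeat with fresh petals and the same ten-minute treatment. Discard the pink dye, dilute a fresh aliquot just before use and stain under foil. Stagger the starts so each sample gets equal staining time, rinse, and alternate mock and treated at the microscope. Include a dye-only tube to catch oxidation, and if you're interrupted again, move everything into buffer in the dark.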